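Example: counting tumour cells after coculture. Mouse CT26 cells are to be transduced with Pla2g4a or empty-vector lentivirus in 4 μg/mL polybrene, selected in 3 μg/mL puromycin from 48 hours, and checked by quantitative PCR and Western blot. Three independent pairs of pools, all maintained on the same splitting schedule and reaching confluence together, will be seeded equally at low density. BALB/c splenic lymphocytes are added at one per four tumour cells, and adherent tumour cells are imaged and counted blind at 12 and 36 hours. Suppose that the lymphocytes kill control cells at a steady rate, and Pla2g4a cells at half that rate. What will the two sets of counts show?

More Pla2g4a cells than control cells will remain at both times, and the proportional gap will be wider at 36 hours than at 12.

With a steady risk of being killed, survival falls exponentially, so halving the rate makes the surviving fraction the square root of the control value. For illustration, if controls stand at 80% of their unkilled number at 12 hours, Pla2g4a cells will stand at about 89%. By 36 hours the figures will be about 51% and 72%. The ratio between the counts therefore rises from roughly 1.1 to 1.4. The raw counts may still climb in both groups, since CT26 cells keep dividing during the assay.

Could faster growth of the Pla2g4a cells produce the same gap? It would take about 25% extra growth in each day, which would be obvious over a passage, yet all three pairs of pools reach confluence together on the same schedule. Low seeding density also leaves both types room to spread and be counted. The higher Pla2g4a counts will reflect their slower killing.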